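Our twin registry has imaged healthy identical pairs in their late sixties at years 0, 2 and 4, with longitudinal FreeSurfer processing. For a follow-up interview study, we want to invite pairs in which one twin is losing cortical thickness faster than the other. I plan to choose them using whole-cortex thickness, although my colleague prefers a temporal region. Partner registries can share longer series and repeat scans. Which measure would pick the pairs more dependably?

Neither deserves to win by default. Whole-cortex averaging suppresses local error and local true change to a similar degree, while errors and thinning shared across the cortex both survive. For individuals, that leaves the mean about level with an ordinary region, or a little ahead. Evidence for twin differences is thin, so calculate them directly.

First, request twins scanned at least four times across more than four years. Adjust for nonlinear age trends, sex and scanner, and fit annual percentage slopes. Let S be the variance of within-pair slope differences, ordering twins randomly.

Next, obtain individual rescans taken days to weeks apart. Halve the variance of their percentage differences to get E.

Your visits lie −2, 0 and 2 years from their midpoint, and the squares sum to 8. Assuming linear change and independent errors, two twins contribute twice the error, giving reliability S/(S + 2E/8).

Finally, swap the registries supplying S and E, since one dataset's winner often loses elsewhere. If both candidates score poorly, extend follow-up before selecting pairs.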